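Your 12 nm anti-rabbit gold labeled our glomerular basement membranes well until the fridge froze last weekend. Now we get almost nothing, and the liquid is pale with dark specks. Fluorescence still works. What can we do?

Freezing has almost certainly aggregated the conjugate. The specks are clumped gold, and the pale color means little remains in suspension. Replace the vial, as vortexing or sonication won't restore it.

Your working fluorescence suggests the primary survived. Run the new gold at your usual dilution on a previously good block, alongside a no-primary control. If labeling stays weak, try a fresh primary aliquot and fresh buffers.

In the meantime, borrowed anti-rabbit gold or 10 nm protein A gold should work, though you shouldn't pool counts from different probes. With protein A, block with BSA instead of serum.

Have the thermostat checked, and keep the replacement at 4°C, away from the back wall, with a min/max thermometer beside it.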